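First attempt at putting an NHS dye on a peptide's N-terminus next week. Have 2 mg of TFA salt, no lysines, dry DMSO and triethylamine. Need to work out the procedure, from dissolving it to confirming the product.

I'll label in dry DMSO with a small excess of dye, using half the peptide so I have a second try. Amounts assume about 1.5 kDa and no free cysteine.

1. Dissolve 1 mg (roughly 0.5 µmol, allowing for TFA and water) in 100 µL DMSO. Save 1 µL as an LC-MS reference.
2. Add 5 equivalents of triethylamine, plus one per arginine or histidine. That starts at 3.5 µL of a 10% dilution in DMSO.
3. Warm the dye before opening, dissolve it at 20 mM in DMSO and immediately add 1.5 equivalents, about 38 µL.
4. Mix in the dark at room temperature, checking by LC-MS after two hours. If it stalls, I'll check that a drop on damp pH paper reads 8 to 9, add base if needed, then add another equivalent of dye and leave it overnight.
5. Dilute tenfold with 0.1% TFA and purify by C18 HPLC, using 5 to 65% acetonitrile over 30 minutes and watching 214 nm and the dye wavelength.
6. Confirm the supplier's stated mass addition, with shifted b ions placing it at the N-terminus. Quantify by dye absorbance, freeze-dry and store dark at −20 °C.

I'll use fresh triethylamine or DIPEA, since degraded triethylamine can consume dye. Even fresh triethylamine can carry acetaldehyde that adds 26 Da to the N-terminus, but with so little base I'd only try a different one if that peak is appreciable. If I see double labelling, brief hydroxylamine treatment should remove esters on serine, threonine or tyrosine, provided the dye tolerates it.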